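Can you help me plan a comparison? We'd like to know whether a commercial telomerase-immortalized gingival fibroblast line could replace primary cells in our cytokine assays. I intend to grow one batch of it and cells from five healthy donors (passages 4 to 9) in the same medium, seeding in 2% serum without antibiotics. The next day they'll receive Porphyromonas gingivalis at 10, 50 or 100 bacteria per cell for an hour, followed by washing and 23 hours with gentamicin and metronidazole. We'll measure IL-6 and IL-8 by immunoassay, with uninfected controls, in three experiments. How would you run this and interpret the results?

We are asking whether the line behaves like another healthy donor, so we run all six cultures together, at matched density and with the same bacterial preparation. We collect supernatants at 24 hours, measure viable cell number, and add IL-1β wells to show that each culture can secrete both cytokines.

Could our one batch be peculiar? Drift would have to push it beyond the spread of five donors, which is often severalfold. That is unlikely for an authenticated, mycoplasma-free stock used soon after purchase, so one batch is a reasonable start.

Could gingipains digest the cytokines? They can, but washing removes most bacteria and free protease before the cytokines accumulate. Residual activity matters mainly if levels fall at the highest dose, where we would check recovery of spiked cytokine.

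So we proceed as planned, comparing baseline secretion, induced concentrations and dose response. If the line falls within the donor range for both cytokines, it is a reasonable substitute for this assay. If it consistently falls outside, we keep the primary cells, confirming with a fresh vial before generalizing about the line. A normal IL-1β response with a weak bacterial response would point to defective bacterial sensing.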